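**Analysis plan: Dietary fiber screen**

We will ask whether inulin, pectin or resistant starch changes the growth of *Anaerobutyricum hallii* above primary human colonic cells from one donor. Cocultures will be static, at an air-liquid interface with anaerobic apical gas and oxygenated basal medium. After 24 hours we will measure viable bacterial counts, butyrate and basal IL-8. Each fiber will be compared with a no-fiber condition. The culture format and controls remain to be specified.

**Support.** All arms will use 8 µm polyester (PET) with collagen I anchored by silane and glutaraldehyde, dried to a thin film, and coated with Matrigel. Standard 0.4 µm PET gives healthy-looking aerobic sheets that develop damaged patches under anaerobic gas and largely die or detach after a day with even *Lactobacillus rhamnosus* GG. Such losses would confound fiber effects.

**Comparisons.** Counts and butyrate will be compared with no-fiber cocultures. IL-8 will be referenced to bacteria-free cultures on the same support, which itself raises secretion about eightfold at the aerobic interface.

**Can we count on this working?** The film reliably protects the sheet for a day with *L. rhamnosus* GG, and both *A. hallii* and human cells remain viable on it that long. The benefit isn't established across donors, however. We will therefore first carry our donor's cells on both supports through anaerobic culture and 24 hours with *A. hallii*. We will score whole-membrane live-cell coverage, which captures detached cells as losses, and launch the screen on film once it holds our sheet intact.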